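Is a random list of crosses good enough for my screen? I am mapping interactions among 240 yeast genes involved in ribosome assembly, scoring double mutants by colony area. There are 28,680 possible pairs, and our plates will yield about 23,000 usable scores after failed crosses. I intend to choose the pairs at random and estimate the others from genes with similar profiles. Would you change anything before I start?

Work out your usable coverage first: 23,000 divided by 28,680 is about 80%. At that level, go ahead with your random list.

Scattering can become a poor choice when half or more of the pairs go unmeasured. Gene similarity is estimated over shared measured partners, which number about Nf² for N genes at coverage f. In a sparse map, there may be too few to identify neighbors reliably, and crossing a random panel against every gene can work better.

Your genes will share about 240 × 0.8², or 154 partners, so you have no such shortage. You are also comfortably above the roughly 60% coverage from which scattering is preferred.

Draw the pairs as planned and hold back a few hundred random scores, excluding them from all similarity and feature calculations. Impute the gaps, then correlate the predictions with the withheld measurements. Experience with these designs is mixed across labs and the cutoff is approximate, so let that check tell you how far to trust your map. Expect positive interactions to be harder to predict than negative ones.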